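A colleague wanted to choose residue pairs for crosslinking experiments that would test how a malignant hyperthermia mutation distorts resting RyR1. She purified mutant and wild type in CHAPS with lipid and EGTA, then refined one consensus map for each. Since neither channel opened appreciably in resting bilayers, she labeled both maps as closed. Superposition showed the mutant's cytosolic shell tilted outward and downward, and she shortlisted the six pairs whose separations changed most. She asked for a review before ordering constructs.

The order should wait until the pore state of each map is known, because this shortlist may describe ordinary channel opening. CHAPS with lipid appears to favor opening. A mutation that weakens closed-state contacts can therefore leave most particles open without agonist, while wild type withstands the same push. Resting recordings cannot reveal this, since both channels barely open.

First, classify both datasets identically and assign each class from its inner helices and gate radius. The shell alone is unreliable, as an intermediate position can accompany an open pore. Confirm that buffers and grid supports also matched. Next, record both channels with 2 mM ATP at 40 nM free calcium. Much higher mutant activity would support sensitization as the explanation for any excess of open particles.

Then rebuild the shortlist by comparing closed mutant with closed wild type, even if that mutant class is small. If none is usable, try calcium-free calmodulin in both samples to obtain both states. Pairs that differ only between an open map and a closed map cannot be attributed to the mutation.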